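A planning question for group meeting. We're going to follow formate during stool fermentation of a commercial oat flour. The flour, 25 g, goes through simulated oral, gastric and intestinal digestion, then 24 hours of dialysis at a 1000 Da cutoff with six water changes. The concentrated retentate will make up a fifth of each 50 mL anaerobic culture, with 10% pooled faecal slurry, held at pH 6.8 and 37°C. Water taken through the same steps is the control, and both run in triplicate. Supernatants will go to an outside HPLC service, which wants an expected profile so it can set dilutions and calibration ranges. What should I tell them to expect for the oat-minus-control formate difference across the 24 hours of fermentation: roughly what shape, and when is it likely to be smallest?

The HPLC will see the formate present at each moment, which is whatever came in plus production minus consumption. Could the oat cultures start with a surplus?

Formate from the slurry enters both arms equally, but anything from the flour enters only one. At about 45 Da, formate should cross a 1000 Da membrane easily, so on paper six water changes would remove nearly all of it. That assumes each change approaches equilibrium and no more formate appears meanwhile, and I have measured neither.

Reasoning would take me no further, and would leave me expecting a clean start. It is only experimental evidence, so far limited, that suggests this is unreliable. Organic acids can remain after dialysis this thorough, and with some oat flour, formate starts high and falls during fermentation. The cause is unsettled, and other oat flours need not behave the same way.

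I'd tell the service to allow for a difference that is largest at inoculation and declines, making it smallest late, around 24 hours. That forecast is provisional for our flour, so I'll send uninoculated oat and water retentates first. They make up a fifth of each culture, so their difference divided by five gives the expected starting gap and sets the early dilutions. I'll then sample every vessel at 0, 5, 10, 16 and 24 hours and calculate changes from its own baseline, so that formate we added is not counted as production.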